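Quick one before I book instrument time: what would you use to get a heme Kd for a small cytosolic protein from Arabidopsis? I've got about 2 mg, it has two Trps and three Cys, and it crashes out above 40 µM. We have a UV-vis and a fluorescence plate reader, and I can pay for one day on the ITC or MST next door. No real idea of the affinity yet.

I'd use a UV-vis hemin titration, backed up by tryptophan quenching, and hold off booking. Together they give you stoichiometry and an affinity range for a few hundred micrograms.

Start with 5 µM protein in 50 mM HEPES, 150 mM NaCl, pH 7.5, with any His tag removed. Reduce the cysteines with TCEP and desalt just beforehand, since they may be ligands, and leave DTT and imidazole out of this titration. Make hemin fresh in 0.1 M NaOH, quantify it at 385 nm (58.4 mM⁻¹ cm⁻¹), and dilute into buffer just before use. Add 0.5 to 1 µM steps to both sample and buffer reference, up to three equivalents, waiting for each reading to settle. Fit the Soret difference with the quadratic binding equation, because free and added hemin won't be equal.

A rounded curve gives a Kd, typically from about 0.5 µM to several micromolar. A sharp corner gives only stoichiometry and an upper limit. In that case, or if the spectrum barely shifts, try fluorescence with 0.5 to 1 µM protein in black low-binding plates, exciting at 295 nm and reading near 340 nm, provided your reader goes that low. Run N-acetyltryptophanamide alongside to correct for hemin's inner filter effect. If binding is still too tight, use competition against a heme binder of known affinity, such as apomyoglobin for very tight sites. If neither method shows binding, it could be slow or need reductant, so follow a 1:1 mixture for six hours in the dark, with and without 5 mM DTT, against matched hemin-only and protein-only controls.

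If you want independent confirmation, spend the day on ITC with 15 to 20 µM protein in the cell and 150 to 200 µM hemin in the syringe, which keeps you below your solubility limit. Match buffers exactly and run a hemin-into-buffer blank. A small-volume instrument needs about 0.1 mg per run for a 20 kDa protein. MST is better if protein runs short, but heme can quench the label. Either way, report an apparent Kd, since free hemin dimerizes.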